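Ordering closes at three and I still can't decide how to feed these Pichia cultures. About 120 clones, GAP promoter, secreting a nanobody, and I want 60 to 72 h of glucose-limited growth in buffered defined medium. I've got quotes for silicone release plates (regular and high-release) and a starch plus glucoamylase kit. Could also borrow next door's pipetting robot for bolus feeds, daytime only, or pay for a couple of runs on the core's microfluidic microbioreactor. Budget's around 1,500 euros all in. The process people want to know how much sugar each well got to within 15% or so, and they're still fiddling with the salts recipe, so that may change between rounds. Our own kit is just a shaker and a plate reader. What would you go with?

Order the regular silicone release plates, plus a glucose assay kit and breathable seals. They feed around the clock on your own shaker, and 15% is realistic if you calibrate in the actual medium.

1. Get about eight plates from one lot if the quote allows. Three cover duplicates with controls, leaving five for calibration and retesting.
2. Start with about 0.7 mL per well at 28 to 30 °C, buffered at pH 6, with fast, humidified shaking. Put a reference clone on every plate.
3. Measure release in cell-free triplicates at 6, 24, 48 and 72 h, correcting for evaporation. Include the nitrogen source, as ammonium can roughly halve measurable release from regular FeedPlates. Repeat whenever the salts change, since osmolality and pH also affect these plates.
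4. Confirm that cultures hold their pH and have no residual glucose, then retest the best ten or so in the final recipe.

Choose high-release plates instead if the quoted regular rate would give too little biomass for your nanobody assay, allowing roughly 0.5 g cells per gram of glucose. They may also suit big recipe changes, since one high-release formulation is almost unaffected by ammonium, pH or osmolality. Ask whether yours is that type, and still calibrate, as its larger initial burst can delay glucose limitation.

The starch kit is better when you need an adjustable rate, but enzyme activity shifts with medium and time, making delivery harder to establish. Daytime boluses give known totals but starve the cells overnight. The microbioreactor has the best control but too few wells for this screen, so put any remaining money towards one run with your finalists.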